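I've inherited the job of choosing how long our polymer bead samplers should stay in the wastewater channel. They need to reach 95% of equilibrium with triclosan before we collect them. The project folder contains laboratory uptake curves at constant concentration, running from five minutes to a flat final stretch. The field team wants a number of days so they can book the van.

I need the late rate constant. Fast initial diffusion into the beads could inflate k severalfold in a respectable-looking exponential pinned at zero, and we'd collect too soon. I'll fit q = qe − (qe − q0)exp(−kt), letting q0 float to absorb that early uptake. I must also drop (0,0), or much of the error returns. With qe as the plateau, the time to 95% is ln[20(1 − q0/qe)]/k. This is still approximate, so I'll check it against the late measurements and allow a margin.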